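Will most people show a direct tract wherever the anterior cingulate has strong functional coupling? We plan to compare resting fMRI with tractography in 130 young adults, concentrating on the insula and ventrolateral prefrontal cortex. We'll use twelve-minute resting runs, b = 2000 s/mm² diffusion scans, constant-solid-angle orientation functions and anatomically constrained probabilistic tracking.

Only one of your two methods has to trace a thin route across thick ones. Wherever strength determines what gets followed, the lesser signal drops out, creating disagreement with methods that escape that competition.

Here, large anterior–posterior frontal bundles will divert lateral streamlines. Expect insular coupling without a visible tract in most participants, and too few ventrolateral streamlines. You might wrongly attribute the coupling to a relay.

If your first run confirms sparse lateral routes among mainly front-to-back orientations, align the participants and reweight the crossing white matter. Divide the amplitude for each voxel and direction by its standard deviation over the cohort, then track with the original settings. This usually restores the insular route with your kind of data, though evidence is thin and multi-tissue deconvolution is untested. Verify the trajectories against macaque tracing, and compare fMRI with both tractograms.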